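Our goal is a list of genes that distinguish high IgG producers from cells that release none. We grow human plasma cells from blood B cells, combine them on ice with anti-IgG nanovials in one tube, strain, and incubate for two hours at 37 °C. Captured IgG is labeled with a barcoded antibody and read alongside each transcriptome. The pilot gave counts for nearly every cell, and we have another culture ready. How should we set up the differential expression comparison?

A gene list from this pilot could compare mislabeled groups. IgG released during shared loading, even on ice, sticks to non-secretors' nanovials, while two hours of capture can make moderate and high producers indistinguishable.

With the next culture, add unconjugated anti-IgG to the chilled cells at about 25 µg/mL before they touch the nanovials. Keep it present through loading, rinse it out cold, and collect secretion for just 30 minutes at 37 °C. Confirm that IgM and IgA cells have low IgG counts, use them to define background, and only then compare expression between groups.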